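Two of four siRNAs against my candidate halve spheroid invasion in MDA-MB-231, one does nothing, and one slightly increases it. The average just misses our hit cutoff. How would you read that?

I'd read it as unresolved but worth following up. The average means little because siRNAs differ in potency, and two independent ones halving invasion is encouraging. Off-target effects are common in invasion assays, though.

The quickest test is to measure knockdown for all four, by qPCR and ideally western blot, over the assay period. If the two active siRNAs deplete best, the effect is probably real. If an inactive one depletes equally well, suspect off-target effects, unless they hit different isoforms. I wouldn't interpret the slight increase unless it exceeds the scatter of your negative controls.

Meanwhile, check whether the active pair share a seed (guide positions 2 to 8), or whether other siRNAs with their seeds also scored in your screen. Look at viability and spheroid core size too, because poor growth can pass for reduced invasion.

If it holds up, repeat at 5 to 10 nM alongside C911 controls, which retain seed effects while losing most on-target activity. Rescue with an siRNA-resistant cDNA is the strongest confirmation, and CRISPRi is a good alternative if the gene is awkward to express. Report it as a near miss selected for follow-up, keeping your original cutoff.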